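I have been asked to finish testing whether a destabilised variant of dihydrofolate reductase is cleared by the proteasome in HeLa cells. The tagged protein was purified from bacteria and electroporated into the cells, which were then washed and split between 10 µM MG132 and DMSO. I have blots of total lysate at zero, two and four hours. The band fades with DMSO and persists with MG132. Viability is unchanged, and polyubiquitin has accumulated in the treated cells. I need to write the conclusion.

I would worry about synthesis if these cells were expressing a transgene. Long, high-dose MG132 can sometimes lower its mRNA despite a constitutive promoter, reducing protein severalfold in cells and medium. Here, though, we delivered finished protein. There is no transgene transcript to lose, so the time course directly follows a fixed starting pool. I will correct for loading, divide each band by its time-zero value, and compare the decay curves as usual. Slower loss in viable, treated cells supports proteasomal degradation, and I will report it that way.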